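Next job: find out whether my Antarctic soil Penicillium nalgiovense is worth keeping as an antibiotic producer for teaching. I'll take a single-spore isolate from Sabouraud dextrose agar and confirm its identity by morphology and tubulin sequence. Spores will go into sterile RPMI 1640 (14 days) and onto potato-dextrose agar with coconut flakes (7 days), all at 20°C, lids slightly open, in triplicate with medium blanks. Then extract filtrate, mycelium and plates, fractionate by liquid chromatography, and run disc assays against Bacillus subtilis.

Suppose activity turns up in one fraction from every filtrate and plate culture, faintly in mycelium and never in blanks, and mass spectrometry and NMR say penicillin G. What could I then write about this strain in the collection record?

Penicillin G is secreted, so it should collect in broth and agar with little left in the mycelium, matching this pattern. P. nalgiovense is a known producer, and B. subtilis is sensitive. RPMI is often supplemented with penicillin, but that would have made the blanks active and could not explain the plates. The record can read:

"Penicillium nalgiovense, Antarctic soil, single-spore isolate, identified by morphology and tubulin sequence. Produces penicillin G (MS, NMR) at 20°C in RPMI 1640 (14 days) and on potato-dextrose agar with coconut (7 days). Active against B. subtilis in all triplicates; mycelium weakly active; medium blanks inactive. Titre not measured. Retain for teaching."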